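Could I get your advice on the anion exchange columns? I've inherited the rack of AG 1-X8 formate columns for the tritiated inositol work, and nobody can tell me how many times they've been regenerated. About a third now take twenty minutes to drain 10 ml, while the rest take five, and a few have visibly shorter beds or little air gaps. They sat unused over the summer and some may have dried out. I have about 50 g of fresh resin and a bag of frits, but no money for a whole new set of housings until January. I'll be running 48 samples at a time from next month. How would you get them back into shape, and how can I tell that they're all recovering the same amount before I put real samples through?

I'd repack them all with fresh resin and new frits, keeping the housings. Forty-eight 1 ml beds need roughly 35 to 40 g, and topping up would leave you with mismatched columns.

- Discard the old resin as tritium waste, and check that the new resin is formate form and the right mesh.
- Decant the fines, pipette 2 ml of stirred 1:1 slurry per column, and repack any that drain slowly.
- Load identical aliquots of tritiated IP1 or pooled labelled extract. Wash with 10 ml each of water and 60 mM ammonium formate, then elute with 1 M ammonium formate/0.1 M formic acid.
- Count against the input, aiming for about 90% recovery of standard and columns within 10% of the mean.

Regenerate with 2 M ammonium formate/0.1 M formic acid, rinse well, check a blank elution, and store them capped and wet.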